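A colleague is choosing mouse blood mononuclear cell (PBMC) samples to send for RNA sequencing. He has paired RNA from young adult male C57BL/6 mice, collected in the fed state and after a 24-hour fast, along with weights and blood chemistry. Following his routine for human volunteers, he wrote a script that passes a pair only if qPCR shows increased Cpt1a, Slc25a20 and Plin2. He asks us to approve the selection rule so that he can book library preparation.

This rule should be replaced, because it is likely to discard sound pairs and send an unrepresentative remainder for sequencing. The human PPARα signature does not transfer to mouse PBMCs after a 24-hour fast. Plin2 declines, and neither Cpt1a nor Slc25a20 rises clearly.

He should instead look for repression of the insulin-responsive SREBP-1 pathway by measuring Srebf1, Insig1 and Scd1. For each gene, he subtracts the mean reference Ct from the target Ct, then subtracts the fed result from the fasted result to obtain ΔΔCt. Values of 2^(−ΔΔCt) should lie below one across the cohort. A cutoff for individual mice would penalize those with low starting expression, which tend to drop less.

Library preparation can proceed if these genes fall and his records show reduced glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. If only the physiology changes, he should review baseline feeding, assay sensitivity and cell composition.

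Because other labs have had mixed results, he should check these directions on spare aliquots before rewriting the script.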